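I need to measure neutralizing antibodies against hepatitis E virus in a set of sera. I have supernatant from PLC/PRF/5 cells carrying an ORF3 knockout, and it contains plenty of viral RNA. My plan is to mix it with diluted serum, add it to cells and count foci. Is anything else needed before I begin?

That plentiful RNA arises because PLC/PRF/5 cells export membrane-wrapped virus even without ORF3. The membrane hides the capsid, so positive sera would read negative. Strip your stock just as you would wild type, using 1% sodium deoxycholate for 2 hours at 37°C, then recover the virus by 50 kDa ultrafiltration. Check that processed medium is nontoxic, and set the dose from a fresh focus count. The evidence covers only one strain, so first test known positive and negative sera against treated and mock-treated virus. Expect clear neutralization only with positive serum and treated virus.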